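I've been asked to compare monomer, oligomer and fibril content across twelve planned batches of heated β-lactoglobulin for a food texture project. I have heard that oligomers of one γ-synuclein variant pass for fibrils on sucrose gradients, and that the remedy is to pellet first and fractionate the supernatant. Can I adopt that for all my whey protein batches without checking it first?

No, I should try it on one reaction before committing all twelve. When γ-synuclein I38/E110 aggregates at pH 7.5 in low salt, about a third of the protein resists a short spin in buffer. That portion contains oligomers, yet runs with fibrils in 50% sucrose, making the gradient overstate fibrils. Perhaps those oligomers are especially dense, or perhaps their size and shape get them there given several hours. With β-lactoglobulin, the same overlap is a possibility to look for.

Here is what I need to do.

1. I'll reserve some unspun reaction and centrifuge the rest in buffer at 100,000g for 30 minutes. Supernatant protein divided by total protein gives s. I can't call that monomer, since it includes anything that fails to pellet.
2. Straight away, I'll load the supernatant and an unspun aliquot on separate 10–50% (w/v) sucrose step gradients and spin at 113,000g for 4 hours. Fresh monomer and preformed fibrils get their own tubes, to locate the zones for my protein.
3. I'll quantify every fraction by SDS-PAGE and compare the sum with the load. The monomer zone's share of the protein recovered from the supernatant gradient is m.
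4. If supernatant protein reaches the 50% layer, I'll examine it by negative-stain electron microscopy, as it might include broken fibrils. Finding those would mean revalidating the first spin, remembering that extending it could bring oligomers down too.
5. I can then estimate monomer as s × m, oligomer as s × (1 − m), and fibrils together with other large aggregates as 1 − s.

Every batch will get the short pelleting measurement regardless. If the trial supernatant puts nothing in the 50% layer, I'll use ordinary whole-reaction gradients for those conditions. If it puts protein there, I'll pellet each batch first and fractionate its supernatant.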